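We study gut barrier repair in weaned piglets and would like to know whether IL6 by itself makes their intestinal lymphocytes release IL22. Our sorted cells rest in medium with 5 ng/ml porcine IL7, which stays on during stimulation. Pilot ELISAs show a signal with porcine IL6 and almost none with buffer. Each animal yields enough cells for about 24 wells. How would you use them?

Spend half of those wells on cells without IL7. It may magnify the IL6 response while doing little alone, and your buffer control cannot reveal or subtract that contribution. The evidence comes from a single mouse line, so pig cells need their own test.

Wash thoroughly and make all stimuli in IL7-free medium. Set up buffer, a submaximal IL6 dose, a high dose and a positive control such as IL23 active on pig cells. Run each in triplicate at zero and 5 ng/ml IL7. If yields fall, sacrifice the high dose first, since saturation can conceal cooperation.

Collect supernatants and live counts at 24 hours. Your answer is IL6 alone minus buffer. The interaction is (both cytokines − IL7 alone) − (IL6 alone − buffer), and consistently positive values across piglets indicate synergy.

Confirm this per live cell, and check that the positive control works without IL7. If withdrawal damages the cells, stimulate more briefly or retain the minimum IL7 they need, describing that result as conditional on IL7. Washing may leave priming intact, and one day may miss a later interaction.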